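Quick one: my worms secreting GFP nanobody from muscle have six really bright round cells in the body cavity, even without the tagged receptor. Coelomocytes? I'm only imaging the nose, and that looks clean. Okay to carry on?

Yes, those are almost certainly coelomocytes, and you can carry on. Hermaphrodites have six, usually in three pairs, and they take up proteins from the body cavity fluid whether or not a receptor is present. Their brightness is good evidence that your nanobody is being made and secreted.

Keep the strain without the tagged receptor as your background control, and image its nose at the same stage and settings as your experimental animals. If the front pair creeps into view, just crop it out and set the exposure on the nose.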